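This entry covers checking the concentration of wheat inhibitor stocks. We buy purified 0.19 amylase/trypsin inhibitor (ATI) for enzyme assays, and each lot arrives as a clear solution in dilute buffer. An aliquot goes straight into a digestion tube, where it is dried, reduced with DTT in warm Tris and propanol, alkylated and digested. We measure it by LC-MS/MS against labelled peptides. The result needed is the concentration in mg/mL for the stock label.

1. Pipette accurately measured aliquots of the mixed stock in triplicate, and add a known amount of labelled peptide to each. Every later calculation rests on these two quantities.
2. Keep the usual preparation. Propanol is a concern when ATIs are extracted from flour with hot propanol/Tris/DTT and then precipitated with acetone. That route tends to yield less 0.19, 0.53 and WASI than ammonium bicarbonate extraction, with no gain in CM types. Reports differ, so anyone measuring flour should compare both routes in replicate. Here the protein arrives dissolved and stays in one tube, so there is no flour residue or acetone supernatant to lose it in.
3. Dry each aliquot and redissolve it in equal volumes of Tris buffer (pH 8.5) and 1-propanol. Reduce and alkylate it, because intact disulfide bonds make ATIs resistant to digestion.
4. Dry again to remove the solvent, then digest overnight with trypsin in digestion buffer. Process a previously accepted lot alongside, since labelled peptides compensate for ion suppression but will not reveal a poor digest.
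5. Confirm manually which proteins your peptides represent. The 0.53 inhibitor is about 94% identical to 0.19 and may accompany it through purification. If it is present, subtract moles of its specific peptide from moles of shared peptide, using absolute calibration.
6. Obtain nanomoles in the aliquot from the calibrated ratio of unlabelled to labelled signal. Multiply by the monomer mass in kDa and divide by the aliquot volume in microlitres. This gives micrograms per microlitre, which equals mg/mL.
7. Write the mean on the label once the triplicates and the control lot meet the normal acceptance limits. No allowance for extraction recovery is needed, because nothing was extracted.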